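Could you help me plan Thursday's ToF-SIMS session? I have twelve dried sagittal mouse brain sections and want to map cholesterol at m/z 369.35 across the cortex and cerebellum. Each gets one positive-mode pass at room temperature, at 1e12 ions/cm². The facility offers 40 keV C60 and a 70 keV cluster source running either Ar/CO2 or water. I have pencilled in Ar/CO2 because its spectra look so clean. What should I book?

Book water clusters, because you need grey matter. Ar/CO2 fragments cholesterol less than C60, but counts also depend on how much each impact ejects and ionises. Under your conditions, expect less m/z 369 from Ar/CO2 than from C60, and almost none in cerebellar grey matter. C60 varies between labs, giving either the strongest tissue signal or nearly blank grey matter.

Replication is limited, so first compare the beams on a spare section at matched dose, calculating counts / (dose × area) in cortex and corpus callosum. Rankings from pure films or negative mode, where water wins, cannot replace that check.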